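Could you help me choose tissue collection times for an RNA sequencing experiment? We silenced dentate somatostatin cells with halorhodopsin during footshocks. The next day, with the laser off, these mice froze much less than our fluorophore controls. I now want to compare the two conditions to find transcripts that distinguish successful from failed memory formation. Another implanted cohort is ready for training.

The usual plan would label the low freezers as nonlearners, but they may hold a memory that requires renewed silencing for retrieval. Your gene list would then be misinterpreted, so settle that label first.

1. Before conditioning the new cohort, confirm that light alone causes no freezing. Include opsin mice that will be shocked without light.
2. About 24 hours after training, record two minutes off, three on, and two off, without shocks. Keep the training fibers, wavelength, and power.
3. Do this in both a distinctly novel chamber and the training chamber, in counterbalanced order, and then measure laser-off recall. Somatostatin silencing can evoke freezing in unfamiliar surroundings, but some manipulations may work only where training occurred.
4. Subtract each mouse's first off-period percent freezing from its light-period value, and compare with both control groups in each chamber.

A reversible, pairing-dependent rise in either chamber means you would be profiling a poorly retrieved memory. Uniformly poor recall, with verified silencing and controls that learned, supports impaired formation or consolidation without proving it. Labs report mixed outcomes, so check your preparation before collecting tissue.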